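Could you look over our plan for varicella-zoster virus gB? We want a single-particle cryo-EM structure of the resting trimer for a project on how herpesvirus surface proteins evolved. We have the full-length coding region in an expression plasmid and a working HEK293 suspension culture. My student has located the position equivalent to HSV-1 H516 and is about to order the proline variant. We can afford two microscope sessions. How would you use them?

Give the first session to unmutated protein. In HSV-1, the central helix is straight both before and after fusion, and bends in an open, primed intermediate. H516P traps that intermediate, so its counterpart could make you mistake an engineered opening for an evolutionary difference.

Express the entire mature chain behind a signal peptide and affinity tag, and solubilize it with DDM/CHS at pH 8. Retain the membrane-proximal region, which holds the fusion loops, and the N-terminal tethering helix, which ties neighboring protomers together. HSV-1 gB handled this way is mostly closed. The tether appears conserved in human alphaherpesviruses, but that does not guarantee that your protein will behave likewise.

Find out by splitting the prefusion-like particles into 3D classes. Count those with straight, bundled helices and a sealed top separately from those with kinked helices and a cracked top. Count postfusion particles too, remembering that aggregates escape picking.

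If closed particles are scarce, spend the second session on a proline-free disulfide variant, using structural alignment to find the equivalents of HSV-1 S392C/A527C. Judge it against your wild-type map.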